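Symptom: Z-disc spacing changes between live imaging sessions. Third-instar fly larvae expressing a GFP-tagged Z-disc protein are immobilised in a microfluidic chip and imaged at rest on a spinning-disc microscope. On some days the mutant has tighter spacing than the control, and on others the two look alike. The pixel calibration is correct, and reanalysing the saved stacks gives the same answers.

Such data can arise when each session loads differently sized animals, because bigger third instars tend to have longer sarcomeres. Reopen the stacks and trace one identified muscle end to end. Retain fibres within a length range both genotypes occupy, such as 400–500 µm, chosen before comparing spacing. Then average by animal and retest. Check for Tubby, which shortens sarcomeres, and for sluggish movement, which can accompany longer ones. Labs disagree about the size trend, so plot spacing against fibre length for each genotype before accepting this diagnosis.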